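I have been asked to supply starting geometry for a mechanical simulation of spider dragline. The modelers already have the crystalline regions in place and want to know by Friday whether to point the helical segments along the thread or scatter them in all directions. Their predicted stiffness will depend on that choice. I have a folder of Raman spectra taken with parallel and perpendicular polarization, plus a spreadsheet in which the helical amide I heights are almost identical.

My first impulse is to tell them to scatter the segments, but what else would make those heights match? Axial α- and 3₁-helices overlap near 1658 cm⁻¹ with opposite polarization preferences. If this thread holds both, I could hand over a disordered model of an ordered material.

So I need the bands that the spreadsheet omits, because amide III cancels at a different mixture. I will refit the raw pairs together from 1150 to 1750 cm⁻¹, with common positions and line shapes and no separate rescaling. Then I will compute P = (I∥ − I⊥)/(I∥ + I⊥) from the heights at 1658, 1266, 1241 and 1416 cm⁻¹. The 1241 value can only be supporting evidence, as the crystallites contribute there.

Clear polarization at both 1266 and 1416 would make me recommend oriented helices, probably of both kinds. I will recommend random directions only if all four values sit tightly around zero. If the evidence is ambiguous, they should simulate both arrangements.

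I also cannot extract helix proportions and degree of alignment separately from these spectra, so I will ask them to vary both.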